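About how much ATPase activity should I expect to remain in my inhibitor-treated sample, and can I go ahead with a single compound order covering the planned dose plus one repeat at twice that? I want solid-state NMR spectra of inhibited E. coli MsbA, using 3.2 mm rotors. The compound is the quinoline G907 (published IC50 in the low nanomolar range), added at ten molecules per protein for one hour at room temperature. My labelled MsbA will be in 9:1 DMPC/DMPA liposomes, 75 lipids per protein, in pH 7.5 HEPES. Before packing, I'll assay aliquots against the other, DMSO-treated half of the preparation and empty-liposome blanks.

Ten G907 molecules per 75 lipids is about 12 mol% of the membrane if everything partitions into it. That is ample in principle, so neither stoichiometry nor simple dilution into lipid is a persuasive reason for failure. The weaker step is transferring a nanomolar IC50 from other assay conditions to this bilayer. G907 binds a pocket within the transmembrane region and traps an inward-facing state, so both access and affinity can depend on what surrounds the protein.

Your bilayer differs considerably from the E. coli inner membrane. Its chains are short and saturated, and because DMPC melts near 24 °C and DMPA raises that transition, it will probably be largely gel phase during the incubation. A hydrophobic compound may enter it poorly and aggregate instead. Even when fluid, this thin membrane may favour MsbA conformations that bind G907 weakly. Doubling the dose would do little for a solubility limit, and under simple binding it would only take 50% residual activity to about 33%.

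I therefore would not count on just a few percent remaining. Half or more could survive, although these facts cannot support a firm number. Your DMSO control and blanks would reveal that, but only after you had committed labelled protein to these lipids, and the planned repeat would leave the likely cause untouched.

Hold off on sizing the order around those two doses. First get enough G907 for a small titration on unlabelled MsbA, comparing your planned conditions with a more native mixture such as POPE/POPG, incubated above its transition, each against its own DMSO control. If DMPC/DMPA gives near-complete inhibition at ten per protein, order as planned. If only the other mixture does, reconstitute the labelled protein in that and order for the measured dose. If neither does, keep the labelled protein back, since its spectra could not be assigned to an inhibited state.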